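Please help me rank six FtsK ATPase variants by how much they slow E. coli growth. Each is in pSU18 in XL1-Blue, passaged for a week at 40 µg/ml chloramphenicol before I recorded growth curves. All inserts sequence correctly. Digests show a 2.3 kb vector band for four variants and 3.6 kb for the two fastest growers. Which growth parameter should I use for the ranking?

Most people would compare maximum growth rates, but yours may partly reflect drug resistance. The extra 1.3 kb suggests that chloramphenicol selected host IS10 just upstream of cat, probably boosting resistance while sparing the insert. Your fastest growers could even carry the most burdensome variants.

Confirm by PCR and sequencing across the cat promoter. Restart all six from unaffected DNA at about 10 µg/ml throughout, checking that this suppresses untransformed cells, and minimise passages. Low dosing is no guarantee, so rank growth rates only from cultures whose backbones and inserts remain unchanged.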